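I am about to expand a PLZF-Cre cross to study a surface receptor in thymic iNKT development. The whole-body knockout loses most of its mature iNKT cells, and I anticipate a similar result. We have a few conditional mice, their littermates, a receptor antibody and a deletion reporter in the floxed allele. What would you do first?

Use those mice to find out when the protein goes. PLZF-Cre can act slowly, spare some cells and leave receptor on the rest, which is why even Il2rb, essential in germline knockouts, can yield normal iNKT populations. Gate stages 0 to 3 and score reporter positivity in each. Subtract background from receptor fluorescence, then divide the value for deleted cells by that for stage-matched controls. Anticipate the whole-body phenotype only if most cells lose the receptor ahead of the step requiring it. Timing depends on the allele and protein.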